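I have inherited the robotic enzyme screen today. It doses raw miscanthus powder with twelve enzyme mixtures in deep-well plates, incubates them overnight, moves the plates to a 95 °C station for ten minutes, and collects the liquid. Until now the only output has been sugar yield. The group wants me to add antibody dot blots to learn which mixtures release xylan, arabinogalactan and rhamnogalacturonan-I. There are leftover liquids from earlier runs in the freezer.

The leftovers are tempting, but they have all been through the hot station. With raw grass, that can strip much of the arabinogalactan and rhamnogalacturonan-I signal from the liquid, probably as protein-linked glycans precipitate. Blotting will miss that material just as ELISA would. Every control well was heated too, so nothing would look wrong. Could I filter before heating? The proteins would pass through with their glycans, so I doubt it would help.

I therefore need new runs that bypass the heater. I will include enzyme-only blanks and replicate wells of grass without enzyme, and put extra grass controls on a separate plate that does get heated.

The main plate gets 5 minutes on ice, followed by 15 minutes at 4,000 × g and 4 °C. I will pass the cold liquid through a low-binding 0.2 µm filter plate, snap-freeze single-use portions, and keep them at −80 °C. Anything too dilute can be lyophilized. One portion goes for total sugar, and the others thaw on ice right before spotting.

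Our question concerns release, so I will spot a common dilution. Composition would call for equal sugar, which on ELISA plates means 300 ng of glucose equivalents per well.

My enzymes will still be active, though, and might work as the spots dry. I will mix a little soluble substrate into clarified control liquid and spot it with and without enzyme added at the last moment. If enzyme lowers the signal, that substrate gets read from a heat-inactivated portion, while pectins and arabinogalactans get read unheated. I will also measure reducing sugars, since a faint xylan dot could mean fragments too short to stick.

I cannot predict the heat loss in our buffer from the little evidence available, or correct for it. I will trust the leftovers only for antibody groups where my heated and unheated controls agree within replicate variation.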